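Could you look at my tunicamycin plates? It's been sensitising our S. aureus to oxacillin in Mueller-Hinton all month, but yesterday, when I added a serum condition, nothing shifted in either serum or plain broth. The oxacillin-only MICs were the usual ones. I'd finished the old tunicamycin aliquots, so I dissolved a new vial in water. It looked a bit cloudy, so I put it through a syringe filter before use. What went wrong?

You most likely filtered out the tunicamycin. It dissolves poorly in neutral water, so the cloudiness was undissolved drug. That fits the failure in plain broth and the normal oxacillin MICs.

Dissolve a fresh vial in DMSO at 5 to 10 mg/mL, check that it is clear, and freeze single-use aliquots at −20°C without filtering. Discard the filtrate, since its concentration is unknown. Keep final DMSO at or below 1%, matched in controls.

Repeat in broth and serum at your usual dose, including tunicamycin-only wells. If broth still shows no shift, suspect the new lot and try another.

Yesterday's plates tell you nothing about serum yet. If sensitisation returns only in broth, protein binding is plausible, so titrate tunicamycin upwards in serum, including a twofold series to about sixteen times your dose.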